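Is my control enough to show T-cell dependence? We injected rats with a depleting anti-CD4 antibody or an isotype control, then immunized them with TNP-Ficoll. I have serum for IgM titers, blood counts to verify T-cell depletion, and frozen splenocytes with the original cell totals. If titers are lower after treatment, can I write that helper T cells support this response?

Count the marginal zone B cells first. They are major responders to this antigen, and in rats, unlike mice, most bear CD4, almost half at T-cell levels. Your injection may have removed them directly while sparing follicular cells. That loss is predicted from staining, so test it. Thaw both groups' splenocytes, gate CD45RA-positive, HIS57-bright cells, and compare numbers per spleen, with follicular cells alongside. Identify T cells using CD3. If marginal zone numbers fell selectively, lower titers cannot be assigned to missing T-cell help alone.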